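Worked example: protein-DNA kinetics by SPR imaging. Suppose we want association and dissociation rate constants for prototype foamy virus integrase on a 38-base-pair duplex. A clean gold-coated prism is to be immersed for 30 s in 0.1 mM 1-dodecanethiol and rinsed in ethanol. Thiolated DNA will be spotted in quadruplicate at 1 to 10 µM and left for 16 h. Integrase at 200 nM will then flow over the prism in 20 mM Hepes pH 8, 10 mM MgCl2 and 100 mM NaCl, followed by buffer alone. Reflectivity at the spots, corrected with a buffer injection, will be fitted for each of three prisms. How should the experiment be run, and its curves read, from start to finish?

Change the coating first, because these curves would not give reliable DNA-binding constants. Use an oligo(ethylene glycol)-terminated thiol, spot the DNA, and confirm that integrase barely binds DNA-free areas. Inject several concentrations, subtract both those reference areas and the buffer injection, and fit association and dissociation globally. Favour low-density spots to limit transport effects and rebinding, and compare the three prisms.

Brief dodecanethiol treatment leaves a hydrophobic, imperfect layer that readily adsorbs protein, including between DNA molecules. SPR counts that mass too, inflating association signals and making dissociation look slow or incomplete. A buffer injection contains no protein, so it cannot correct this, and background subtraction alone is unreliable because DNA changes the exposed surface.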